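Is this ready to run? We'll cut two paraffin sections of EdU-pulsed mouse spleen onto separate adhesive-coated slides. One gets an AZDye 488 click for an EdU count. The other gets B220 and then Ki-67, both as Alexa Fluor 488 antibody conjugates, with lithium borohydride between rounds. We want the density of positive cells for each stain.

Most people would fear losing tissue between rounds, but your coated slides are the standard answer to that. More interesting is that two measurements share a channel, with an erasing step between them. Firmly attached labels can withstand such steps and be counted again. EdU clicked with AZDye 488 does so, remaining bright after repeated borohydride and mimicking any later green marker, which is why its channel is normally reserved from the click onward.

That requires clicked dye in the section being restained, and yours is on the other slide. Unclicked EdU gives no green fluorescence, so all you must remove is antibody-bound Alexa Fluor 488, which bleaches well. Go ahead: image B220, give the usual 15 minutes at 1 mg/mL, and continue to Ki-67.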